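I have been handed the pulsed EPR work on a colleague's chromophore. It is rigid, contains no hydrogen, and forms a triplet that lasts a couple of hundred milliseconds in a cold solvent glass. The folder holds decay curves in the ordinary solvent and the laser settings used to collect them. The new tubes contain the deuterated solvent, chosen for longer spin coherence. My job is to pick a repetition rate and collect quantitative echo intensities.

My first impulse is to reuse the settings, since the molecule is unchanged. But the lifetime belongs to the molecule and its glass together: 1/τ = k_intrinsic + k_matrix. The whole rate here is only about five per second. If deuteration removes something like one per second, I will be exciting a sample that has recovered less than I think. The absence of hydrogen on the chromophore does not help, because the solvent around it has changed.

So I need a new lifetime before I collect intensities. To design that measurement, I will take the old value times 1.3 to 1.4. The basis for that factor is slim, and I will use it only to get started.

Next comes the rate. The fraction left at the following flash is r = exp[−1/(fτ)], so I need f ≤ 1/[τ ln(1/r)]. I can tolerate 1%, which means waiting about 4.6 of the longer lifetimes. I will wait twice that for the first run.

I will step the delay between laser and echo sequence across at least five expected lifetimes. The start of the curve will reflect spin polarization dying away, so it gets its own fit component. I want the slow, absorptive part, and I can call its time constant the lifetime only if spin–lattice relaxation is far faster.

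With that number I will reset the laser, then try half the rate. If the intensity per shot or the fitted lifetime shifts, I am still going too fast.

My records must name the matrix and its isotopic composition, and any phosphorescence check needs the same glass. If the lifetime does rise, weaker energy uptake by C–D vibrations is plausible but unproven. Before crediting the isotope, I would prepare both glasses with identical degassing and freezing and calculate Δk = 1/τ_H − 1/τ_D.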